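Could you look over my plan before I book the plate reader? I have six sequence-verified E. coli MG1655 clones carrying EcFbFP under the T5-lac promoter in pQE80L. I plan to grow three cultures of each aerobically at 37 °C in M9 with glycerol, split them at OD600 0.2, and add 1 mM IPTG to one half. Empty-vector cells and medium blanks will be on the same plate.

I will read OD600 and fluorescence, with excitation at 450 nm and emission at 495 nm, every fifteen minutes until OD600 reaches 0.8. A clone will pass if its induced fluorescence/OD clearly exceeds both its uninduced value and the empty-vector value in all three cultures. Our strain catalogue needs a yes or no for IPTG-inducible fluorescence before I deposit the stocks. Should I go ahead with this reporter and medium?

EcFbFP is fairly dim, and it uses a flavin chromophore, so the cells' own flavins will glow at the same settings. The question is whether induction will stand clear of that background. With a strong T5 promoter on a multicopy plasmid, I would expect it to, and your empty-vector cells measure the background directly. M9 helps because it lacks the fluorescent ingredients of rich broth, while glycerol supports growth without interfering with IPTG induction.

The induced half will probably grow more slowly, since it is making a lot of protein. That could shift its light scattering and native fluorescence somewhat, and drawing FMN into the reporter may stimulate flavin synthesis. Those effects would matter if you wanted an exact induction ratio. They are unlikely to fake a clear positive, and readings every fifteen minutes let you see the halves at comparable densities. Splitting each culture gives both halves the same history, and stopping at 0.8 should keep you clear of most stationary-phase changes.

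Unequal growth could also leave the wells with different oxygen levels, but this reporter needs no oxygen to mature. Nor should you run short of time. Two doublings in glycerol minimal medium take a few hours, which is ample for the protein to accumulate, and MG1655 makes its own FMN without supplements.

You might worry that MG1655 has too little Lac repressor for so many promoter copies, leaving the uninduced half already bright. However, pQE80L carries its own lacIq, so leakage should be modest. Your rule also requires the induced cells to beat both comparisons in all three cultures, which excludes a constitutively bright clone, a dark clone and a single odd well.

I am confident this will give the yes or no that the catalogue needs. Go ahead and book the reader, with the reporter and medium as you have them.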